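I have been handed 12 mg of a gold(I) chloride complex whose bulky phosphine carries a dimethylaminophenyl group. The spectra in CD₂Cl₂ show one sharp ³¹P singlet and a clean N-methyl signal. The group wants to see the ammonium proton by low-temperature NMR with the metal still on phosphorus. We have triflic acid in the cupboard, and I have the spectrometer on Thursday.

My first thought is a strong acid with a weakly coordinating anion. Is there a reason to avoid it? There would be with a phosphine silver chloride complex. Silver exchanges ligands readily, and precipitation of AgCl pulls it off the phosphine, which then takes the proton. That can happen even in the cold, and the remedy is cold HCl, whose chloride apparently keeps the silver bound as a soluble dichloride.

My metal is gold, though. It holds phosphorus much more firmly, and there is no AgCl to precipitate, so I have no need to supply chloride. Triflic acid it is.

I will record reference spectra at −70 °C, add one equivalent in a dry ice bath, and transfer the tube cold. I will look for a new N–H signal and a downfield move of the N-methyl signal, then confirm the site by ¹H–¹⁵N HSQC. Gold gives no resolved coupling to phosphorus, so a singlet near the starting shift, with no P–H doublet in the proton spectrum, is what an intact complex should show.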